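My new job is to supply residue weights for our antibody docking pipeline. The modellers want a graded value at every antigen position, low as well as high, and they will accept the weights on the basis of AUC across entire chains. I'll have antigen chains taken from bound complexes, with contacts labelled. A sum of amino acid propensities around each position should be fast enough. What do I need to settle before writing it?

The natural first try is to discard the core and compare epitopes with the remaining surface, since docking happens there. But that lowers the very AUC I must deliver. For propensities alone, I'd lose little at 1% relative accessibility, several hundredths at 5%, and almost a tenth at 10%. I can't rely on a separate exposure term either, as refitting one leaves some of the gap.

I suspect the filter erases useful information about inside versus outside. It also leaves fewer counts, so noise might account for what exposure can't restore. I needn't resolve that to proceed.

Within homology-separated training folds, I need log(epitope frequency / non-epitope frequency) for each amino acid. I'll add these over about 22 Å between Cα atoms, weighting the centre 1 and the rim 0.2, then subtract a tuned count of neighbours in the side chain's half-sphere.

Better AUC won't prove better poses, so the modellers should assess those separately. I'm building their weights with every buried non-epitope residue left in the background.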